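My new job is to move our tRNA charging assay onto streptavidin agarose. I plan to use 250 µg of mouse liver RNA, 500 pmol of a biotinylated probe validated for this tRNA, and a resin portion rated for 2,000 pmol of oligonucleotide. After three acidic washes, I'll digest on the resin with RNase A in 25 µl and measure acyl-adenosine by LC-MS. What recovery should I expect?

Catching the wrong tRNA is the obvious concern, but the probe is already validated.

I'm less comfortable with running one step at four times its requirement without trying anything milder. Useful output often crests well below the strongest setting. Enamel regrowth is like that: a very concentrated mineral bath can give disordered crust where a slower medium gives aligned crystals, probably because uncontrolled precipitation takes over.

My concentrated bath is the resin, and my useful output is whatever reaches the supernatant. I suspect I'll get good capture but poor recovery, and might wrongly write off agarose altogether.

In small on-bead digests, going to twice a sufficient bead mass can forfeit most of the signal, probably through less efficient digestion. I can't assume the same size of loss on this resin. I'll start with capacity for 625 pmol, about a third of the planned portion, and compare half and double that in triplicate, correcting for supernatant volume. I'll keep the smallest portion that performs near the best, and look for any further signal by increasing liver RNA.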